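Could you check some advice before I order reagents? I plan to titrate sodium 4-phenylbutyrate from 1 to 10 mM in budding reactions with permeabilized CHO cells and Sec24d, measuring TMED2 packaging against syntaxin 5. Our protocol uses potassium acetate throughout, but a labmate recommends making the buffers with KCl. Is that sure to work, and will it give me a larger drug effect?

If you stay in acetate, vesicles will still bud, but your drug will be outnumbered more than tenfold by an anion that can occupy its target. In human Sec24a crystals grown in 500 mM acetate, acetate sits on the B-site arginines that grip p24 signals and 4-phenylbutyrate. Whether it binds tightly enough in a budding reaction to hide any inhibition is an open question.

Yes, chloride works. It supports Sec24d-driven budding from these cells, and you can expect 10 mM drug to cut yield-corrected p24 packaging by about half. I cannot promise a larger effect, because the two buffers have not been run side by side.

Permeabilize and do the first wash as you do now. For the last wash and the reaction, use 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2. Put your coat stocks in 500 mM NaCl so that they bring no acetate back. Pair each drug dose with equimolar NaCl, include a reaction without coat, and divide TMED2 by syntaxin 5. Run the titration in KCl.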